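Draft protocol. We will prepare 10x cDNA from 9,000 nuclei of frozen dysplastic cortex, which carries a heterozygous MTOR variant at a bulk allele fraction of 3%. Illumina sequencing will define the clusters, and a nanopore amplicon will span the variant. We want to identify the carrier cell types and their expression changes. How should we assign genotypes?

Comments. You are seeking a few exceptions among many ordinary cases, so even occasional mistakes on the majority could outnumber real finds. Tumour mitochondrial sequencing has this trouble: artifacts of unknown origin pass as rare mutations, despite deep coverage and agreement between programs.

Your majority is normal nuclei, and miscalling them could implicate unaffected lineages. Expect roughly 3–6% mutant calls. Barcode matching with consensus calling can give several times that, possibly because PCR chimeras and tag errors create spurious molecules. Add these steps.

1. Make a permissive set of long reads with matching cell barcodes.
2. Make a strict set whose barcode and molecular identifier (UMI) also appear together among Illumina MTOR reads. Genotype both sets and compare them with expectation.
3. Identify carrier types from strict calls alone.
4. Use permissive calls only to compare expression within those types.
5. If mutant microglia survive strict calling, check DNA before removing them, since labs disagree on whether they carry such variants.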